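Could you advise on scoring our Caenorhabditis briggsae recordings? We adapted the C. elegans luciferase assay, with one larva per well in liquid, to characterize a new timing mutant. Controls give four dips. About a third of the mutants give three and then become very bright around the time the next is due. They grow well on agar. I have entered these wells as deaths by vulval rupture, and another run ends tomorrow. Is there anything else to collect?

Collect the worms themselves before assigning a cause. In C. elegans, brightening that replaces a dip can mark failure to shed the pharyngeal cuticle, without immediate death. The evidence comes from one mutant background, so check it in your species.

Tomorrow, retrieve bright and normally dipping mutants, recording their wells. Agar-grown animals may lack the defect. Using differential interference contrast, look for old cuticle tethered at the mouth plug or a displaced pharynx, then check for tissue escaping through the vulva. Score confirmed shedding failures as attempted fourth molts.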